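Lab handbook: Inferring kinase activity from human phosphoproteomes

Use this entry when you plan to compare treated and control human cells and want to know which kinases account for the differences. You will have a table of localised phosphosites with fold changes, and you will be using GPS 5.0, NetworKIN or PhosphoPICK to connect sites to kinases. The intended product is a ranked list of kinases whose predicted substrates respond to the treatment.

Predicted substrate sets arise when a program scores each site against each kinase and discards everything that misses a cutoff. If tightening removes unshared sites proportionally faster than shared ones, the sets converge. Picking the strictest option by habit can then give one kinase the credit for a common signal.

1. Separate tyrosine kinases from serine/threonine kinases, and handle each predictor separately. They respond differently to tightening.

2. For GPS 5.0 tyrosine kinases, run the whole analysis at both 15% and 4% false-positive rates. Overlap is greater at 4% and joins even distantly related kinases. The 15% sets are more distinct, but contain more false positives and are not known to identify the right kinase better.

3. For GPS serine/threonine kinases, start at 2%. Tightening reduces their overlap, although many still overlap strongly.

4. For either class, start at a likelihood ratio of 1 in NetworKIN or p = 0.02 in PhosphoPICK. Strictness separates the sets in both tools. Watch coverage, because NetworKIN loses many phosphotyrosines and PhosphoPICK loses some.

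5. If you change to another predictor, version or species, measure the direction first, because it may differ. Apply the loosest and strictest cutoffs to unfiltered scores for known phosphosites. At each, record site coverage and every kinase pair's Jaccard index, which is the number of shared sites divided by the number in either set. Flag values of about 0.5 or more. Take the strictest cutoff with acceptable coverage if overlap falls or stays low, and use both if it rises or stays high.

6. Trace every hit back to the regulated sites that produced it, because a ranking conceals who else claims them. Where several kinases share those sites, enter the whole group in your report as candidates.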